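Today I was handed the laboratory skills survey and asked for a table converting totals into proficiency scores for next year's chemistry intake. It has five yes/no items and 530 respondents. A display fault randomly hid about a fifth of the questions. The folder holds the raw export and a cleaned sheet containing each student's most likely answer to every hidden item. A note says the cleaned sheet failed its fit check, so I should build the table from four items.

I need to know whether that failure is real before sacrificing an item. The fault was random, but the cleaning made every inserted answer perfectly predictable from the rest. That alone can make a correct Rasch model fail frequently, however carefully I refit.

I will fit the raw export by marginal maximum likelihood, leaving gaps empty, and run Q1 there and on complete records. I cannot assume an exact false rejection rate, so I will also simulate surveys with the same fault. If fit is acceptable against that benchmark, all five raw-data difficulties go into building the conversion table.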